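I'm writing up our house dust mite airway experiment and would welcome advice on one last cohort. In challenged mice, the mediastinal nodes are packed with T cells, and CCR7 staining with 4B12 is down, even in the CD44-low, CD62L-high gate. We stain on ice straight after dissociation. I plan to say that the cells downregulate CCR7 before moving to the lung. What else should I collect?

What stands out is that even naive cells look dim, in nodes where cells are accumulating. Extra CCL19 could be occupying their CCR7 and obstructing 4B12, so cells being told to stay would resemble cells ready to go.

Collect paired stripped and mock-washed aliquots from every mouse, including controls, and keep them cold. Strip with ice-cold 0.2 M acetic acid and 0.5 M NaCl, promptly quench in excess cold buffered medium, and wash twice. Stain both alike, with viability dye and fluorescence-minus-one controls.

Labs have had mixed results, so check beforehand that CCL19 loading on ice dims control cells. Try roughly 15–60 seconds of acid, taking the minimum that reverses this while leaving viability, lineage markers and unloaded cells' CCR7 intact.

Using background-subtracted medians, estimate masking as 1 − mock/acid. If challenged cells brighten to match washed controls, replace "downregulate" with "show reduced staining consistent with occupancy." If controls fade, suspect the acid. If a gap persists, add permeabilized staining and mRNA. Also measure node CCL19 and count lung and node T cells before making claims about movement.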